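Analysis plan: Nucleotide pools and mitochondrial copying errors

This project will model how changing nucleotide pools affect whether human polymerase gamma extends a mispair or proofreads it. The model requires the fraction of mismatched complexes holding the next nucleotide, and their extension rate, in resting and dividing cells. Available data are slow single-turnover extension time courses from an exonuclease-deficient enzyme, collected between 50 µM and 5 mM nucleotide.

Occupancy will be calculated from an independently measured net Kd, as [N]/(Kd + [N]), where [N] is free nucleotide. Substituting the midpoint of the rate curve could understate occupancy severalfold or more in small pools. Rapid release gives no guarantee against this, because a second, weakly held nucleotide may keep raising the rate beyond active-site saturation. Support for that effect is limited, so we will test for it before predicting anything.

First, we will validate a fluorescent fingers-domain reporter and titrate it on surplus dideoxy-terminated DNA, from well below the kinetic midpoint, with dilution and inner-filter corrections. Stopped-flow binding and trap-measured release must agree with that result through Kd = Kground/(1 + kclose/kopen), which combines initial binding with closing and opening rates.

Second, we will gather normal-primer fluorescence and quench data under matched conditions and fit all traces by numerical integration, allowing primer-specific constants where required.

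If an activated route proves necessary, we will divide its flux by total product flux at each pool size. A route that dominates at millimolar concentrations may contribute little in mitochondria.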